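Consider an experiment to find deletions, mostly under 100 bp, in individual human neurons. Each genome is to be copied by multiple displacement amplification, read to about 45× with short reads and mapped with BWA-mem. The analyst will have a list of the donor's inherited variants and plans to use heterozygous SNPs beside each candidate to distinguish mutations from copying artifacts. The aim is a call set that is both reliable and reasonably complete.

**1. Should a single reference-looking read on the deletion's haplotype disqualify it?**

That standard suits single-nucleotide variants, but here it throws out about 30% of known germline deletions that can be phased. This comes on top of the fact that only about a quarter of candidates can be phased at all. The cause is uncertain: alignment may disguise deletion reads as reference, or template switches and base errors may put the wrong SNP allele on reference reads. Either way, tolerating one such read, with no deletion support on the other haplotype, brings the misses down to around 15%. It also increases false discoveries.

**2. What must accompany that tolerance?**

Every neuron needs its own error control. First eliminate candidates for which over 40% of phaseable supporting reads are inverted, along with those spanning germline heterozygous SNPs whose minor-allele reads average over 10%. Group the remainder by number of supporting reads, beginning at two, and divide each group's size by the number of phaseable positions at that coverage. Model the resulting rates as a flat level of true deletions plus exponentially falling errors. Select the least support that puts the estimated false discovery rate beneath 10%. This gives a usable cutoff, with no proven advantage over a fixed one. Set aside any neuron whose rates fail to fall or whose model fails to converge.

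**3. How should the analyst verify the calls and choose a rule?**

Expect amplicon sequencing of the amplified DNA to confirm around 85% of calls, although chimeras formed early can be confirmed as well. Add unamplified DNA from a kindred clone wherever the material permits. Before committing, tally recovery of known, phaseable inherited deletions in several neurons at tolerances of zero and one. Higher tolerances have no established accuracy, and the germline loss is not a demonstrated somatic loss. Retain zero if few deletions go missing. If one restores substantially more, use one together with cell-by-cell error control.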